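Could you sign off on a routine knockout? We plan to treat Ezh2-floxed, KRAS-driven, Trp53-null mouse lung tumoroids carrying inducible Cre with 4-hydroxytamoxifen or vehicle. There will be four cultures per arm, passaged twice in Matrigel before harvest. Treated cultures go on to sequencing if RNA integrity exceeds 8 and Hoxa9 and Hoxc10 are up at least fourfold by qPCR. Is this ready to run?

One of your acceptance criteria uses a downstream response as proof that the perturbation worked. Such a proxy is only dependable under the conditions where it was established, because the same regulator can be indispensable at a gene in one environment and dispensable in another.

Your proxy is Hox induction, which in this model belongs to monolayers. In tumoroids, as in tumors, Hox genes remain unexpressed after Ezh2 deletion. You would throw away good knockouts, and any that passed might do so on noise near the detection limit.

The likely explanation is that null tumoroids lose most H3K27me3 peaks but keep those at Hox and other master-regulator promoters. Lineage genes that do lose the mark, such as Foxp2, respond instead.

Change that criterion before you start. Set aside part of each culture for protein, and accept it on loss of EZH2 and a fall in global H3K27me3. Add Foxp2 if you want a supporting transcript. When the sequences arrive, look at absolute Hox counts before filtering, and report silent genes as unexpressed, without fold changes.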